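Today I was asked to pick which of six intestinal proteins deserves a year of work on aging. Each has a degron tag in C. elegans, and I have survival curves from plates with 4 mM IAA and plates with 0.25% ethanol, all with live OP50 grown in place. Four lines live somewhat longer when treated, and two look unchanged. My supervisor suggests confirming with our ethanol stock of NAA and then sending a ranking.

A ranking only makes sense if these animals were equally fed, since eating less can itself extend life. At 4 mM, IAA and ethanol-dissolved NAA both give poorer lawns than the potassium salt, K-NAA, in water. The suggested confirmation could therefore repeat the same artifact. Sharing an active ion does not make the acid and salt interchangeable.

Before ranking, I will pilot survival on both IAA and K-NAA, with untagged worms in every condition. K-NAA gets plain control plates, and IAA gets its actual ethanol load. Our stock is 400 mM in absolute ethanol, so that is 100% × 4/400 = 1%, four times what the old controls contained.

The two unchanged lines stay in. These auxins can produce different phenotypes, and neither wins consistently, so one negative curve cannot eliminate a candidate.

Because the lawn evidence is limited and qualitative, I will inspect identically seeded plates first. If they differ, I will supply equal amounts of concentrated bacteria or drop to 1 mM, provided depletion holds. Then I can rank extensions beyond any seen in untagged animals.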